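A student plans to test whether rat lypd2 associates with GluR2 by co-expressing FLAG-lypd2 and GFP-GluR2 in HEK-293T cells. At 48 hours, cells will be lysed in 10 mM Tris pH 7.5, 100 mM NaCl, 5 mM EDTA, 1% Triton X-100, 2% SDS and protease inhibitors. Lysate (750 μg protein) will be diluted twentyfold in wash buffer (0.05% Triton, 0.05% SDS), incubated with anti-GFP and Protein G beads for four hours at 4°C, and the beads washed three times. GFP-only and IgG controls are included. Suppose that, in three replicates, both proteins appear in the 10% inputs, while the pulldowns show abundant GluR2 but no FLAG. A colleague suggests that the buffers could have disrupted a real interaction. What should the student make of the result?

I start with what a co-immunoprecipitation needs, which is a noncovalent complex that survives extraction. The method works most naturally on soluble complexes released by mild detergent. Here, GluR2 is a multipass membrane protein and lypd2 is a small GPI-anchored protein, so both need detergent, yet any contact probably depends on folded extracellular domains and may be helped by sharing a membrane.

Would that survive 2% SDS? That is twenty times the concentration in ordinary RIPA buffer and about the same as in gel sample buffer. Triton can soften SDS by forming mixed micelles, but at 1% it is outweighed. Even without heating, I would expect most such complexes to come apart.

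I wonder next whether dilution rescues it. Twentyfold dilution into this wash buffer leaves about 0.15% SDS and 0.1% Triton, so SDS still dominates. The partners would have to regain their binding surfaces and find each other while dilute and in separate micelles, which seems unlikely. The abundant GluR2 in the pulldown shows only that the antibody can bind the GFP tag after dilution. Likewise, the inputs show expression, and the GFP-only and IgG controls detect false positives. None shows that a complex could have survived.

I think the colleague is right, and the student should treat the result as uninformative about association, because this protocol would probably give no FLAG signal either way. I would repeat it with cold, SDS-free lysis in about 1% dodecyl maltoside or Triton, also omit SDS from the washes, and confirm that both proteins remain in the cleared lysate, since GPI-anchored proteins can resist cold Triton. A known GluR2 partner such as stargazin should be run as a positive control. If that co-precipitates and lypd2 does not, crosslinking intact cells with DTSSP before lysis would test for a weaker surface association.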